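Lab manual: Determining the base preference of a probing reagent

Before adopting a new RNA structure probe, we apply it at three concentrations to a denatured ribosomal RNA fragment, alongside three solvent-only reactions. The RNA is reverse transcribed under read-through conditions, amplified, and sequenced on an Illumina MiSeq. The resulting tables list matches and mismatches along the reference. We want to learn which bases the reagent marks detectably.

These mismatches arise when reverse transcriptase meets an adduct and inserts the wrong nucleotide, usually opposite the damaged base. The sequencer then reads ordinary DNA copies.

Totals by base can mislead when modified RNA itself passes through an R9.4.1 nanopore and is called by Guppy, because errors may accumulate at U even though C is modified. Our libraries are amplified DNA read on a MiSeq, so that cause is absent and the usual pooled comparison is appropriate.

1. Remove primer regions and low-quality calls, since neither reports reliably on the reagent.
2. Sum counts separately for reference A, C, G and U, and calculate mismatches / (matches + mismatches) for each. Using rates allows for unequal base abundance.
3. Subtract the corresponding solvent-only rates to remove background from copying and sequencing.
4. Report the bases whose excess grows with concentration and exceeds the spread among controls, because that pattern ties the signal to treatment.
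5. Describe the result as detectable reactivity, since adducts that the enzyme copies correctly leave no mismatch.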